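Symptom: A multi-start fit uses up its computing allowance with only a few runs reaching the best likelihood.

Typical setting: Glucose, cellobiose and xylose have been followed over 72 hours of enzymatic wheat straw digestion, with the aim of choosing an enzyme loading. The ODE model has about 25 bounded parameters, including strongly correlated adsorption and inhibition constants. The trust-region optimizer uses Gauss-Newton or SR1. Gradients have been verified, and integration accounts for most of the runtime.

Likely cause: The usual choice is to solve every trust-region subproblem exactly, since the algebra is cheap, but this optimizes a quadratic whose curvature is partly wrong. It tends to produce fewer successful starts per gradient evaluation than a two-dimensional solve, probably through greater exposure to those errors. Negative curvature reported by SR1 is often not worth pursuing.

Remedy: Confine the step to a plane.

1. Take the gradient g and approximate Hessian H in the optimizer's bound-scaled coordinates.
2. Calculate −H⁺g by SVD least squares. When H is indefinite beyond roundoff, use the eigenvector of its most negative eigenvalue instead.
3. Form an orthonormal basis Q from that vector and g, dropping one if they are parallel.
4. Minimize gᵀQq + ½qᵀQᵀHQq within the radius, unscale Qq, and apply the existing bound handling.

Verification: Reports conflict and the explanation is only correlational, so rerun one batch of starting points under each solver. Call a run successful if it ends within two negative log-likelihood units of the best from either. Examine total successes as well as successes per gradient evaluation, because early stopping can flatter the ratio. Retain the exact solver if it is clearly ahead.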